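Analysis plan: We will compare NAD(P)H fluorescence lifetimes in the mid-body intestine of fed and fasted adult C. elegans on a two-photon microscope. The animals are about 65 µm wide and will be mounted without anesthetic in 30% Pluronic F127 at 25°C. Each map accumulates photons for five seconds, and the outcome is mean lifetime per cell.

Each cell must stay in place while photons accumulate, yet gel alone lets adults travel roughly 120 µm per acquisition, and 40 µm spacers still allow about 25 µm. We will therefore mix 30 µm beads into the cold gel and press the coverslip onto them. Flattening worms to just under half their diameter supplies friction that should limit movement to 1–2 µm. Sessions will end within ten minutes, which adults tolerate well. Because results vary between laboratories, we will verify stillness by landmark tracking before fitting lifetimes.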